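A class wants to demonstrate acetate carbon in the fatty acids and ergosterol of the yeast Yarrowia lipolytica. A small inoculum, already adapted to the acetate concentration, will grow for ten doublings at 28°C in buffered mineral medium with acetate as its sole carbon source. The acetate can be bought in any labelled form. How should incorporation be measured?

Inhibition by acetate is no concern for cells already adapted to it. The measurement does pool whole lipid classes, however, and pooling can obscure new material when much unchanged material accompanies it. In serum-grown procyclic trypanosomes, that is probably why fatty acids show no overnight 13C enrichment despite receiving about as much acetate as sterols. Detecting their synthesis takes a more sensitive method, such as 14C labelling.

Such dilution needs an unlabelled reservoir. This medium offers no lipid to scavenge, and ten doublings reduce the inoculum to about a thousandth of the biomass.

Ordinary stable-isotope labelling will therefore serve. Supply the acetate as [U-13C]acetate, extract the lipids, and prepare fatty acid methyl esters and a sterol fraction. Compare their GC-MS spectra with an unlabelled culture's, expecting large mass shifts in both.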